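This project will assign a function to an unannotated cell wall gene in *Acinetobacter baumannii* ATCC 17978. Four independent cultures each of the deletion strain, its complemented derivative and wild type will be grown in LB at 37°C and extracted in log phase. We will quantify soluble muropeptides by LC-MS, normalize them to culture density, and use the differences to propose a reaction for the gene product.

Increased anhydro-tetrapeptide with decreased anhydro-tripeptide will not suffice for a carboxypeptidase annotation, because losing the transpeptidase LdtAb produces this pattern as well as losing the carboxypeptidase ElsL. We will therefore measure UDP-MurNAc-tetrapeptide in every extract, with UDP-MurNAc-pentapeptide confirming detection. The former accumulates in the absence of ElsL, but not of LdtAb alone.

If it accumulates, we will pursue a carboxypeptidase by blocking fragment import and assaying purified protein. If the fragments shift without it, we will withhold annotation until muramidase-digested sacculi have been examined for loss of 3-3 cross-links and tripeptide stems.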